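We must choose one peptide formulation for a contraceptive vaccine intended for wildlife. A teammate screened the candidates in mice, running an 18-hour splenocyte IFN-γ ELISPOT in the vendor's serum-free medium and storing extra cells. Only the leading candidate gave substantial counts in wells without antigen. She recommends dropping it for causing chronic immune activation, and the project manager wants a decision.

Do not drop the candidate on this evidence. It may have primed cells that respond to the vendor's medium, which would mimic chronic activation while leaving the other groups clean.

Have her retest all animals' stored cells in that medium alongside base RPMI with no serum or protein supplement, which is adequate for 18 hours. Include wells with no antigen, irrelevant peptide and vaccine peptide. If only the vendor's medium reproduces the background, and the response above background survives in RPMI, rank every candidate using RPMI. If both reproduce it, investigate activation further before deciding.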